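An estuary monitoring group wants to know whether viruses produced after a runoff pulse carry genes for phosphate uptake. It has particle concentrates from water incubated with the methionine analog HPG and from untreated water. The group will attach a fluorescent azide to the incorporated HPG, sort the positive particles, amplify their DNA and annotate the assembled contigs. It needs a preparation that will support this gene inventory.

A gene enters the inventory only if its virion is detected. Signal is roughly proportional to N × f, where N counts accessible HPG residues and f is the fraction coupled to dye. Virions have small N, so the f reached in a customary 30 minutes may leave them undetectable.

In a simple model, f = 1 − exp(−kct), with dye concentration c, time t and a rate constant k that depends on Cu(I). Raising c probably increases nonspecific staining too. It follows that we should keep c low, extend t and sustain k by supplying ample catalyst and excluding oxygen, which should also spare DNA.

Accordingly, react washed particles for six hours with 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mem-free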